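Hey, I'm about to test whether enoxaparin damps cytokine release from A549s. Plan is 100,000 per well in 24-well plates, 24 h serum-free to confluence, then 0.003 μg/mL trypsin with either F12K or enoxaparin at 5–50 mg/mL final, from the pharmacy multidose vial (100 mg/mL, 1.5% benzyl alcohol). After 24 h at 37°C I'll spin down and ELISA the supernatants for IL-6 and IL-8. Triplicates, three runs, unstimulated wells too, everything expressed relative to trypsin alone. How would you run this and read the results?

Let's first work out what goes into each well. To get 5–50 mg/mL from a 100 mg/mL vial, we make the culture 5–50% vial solution. That brings in 0.075–0.75% benzyl alcohol, or about 7–70 mM, rising in step with enoxaparin. Our F12K comparator has none.

Is that enough to matter? Benzyl alcohol fluidizes membranes and disturbs signaling and trafficking at around tens of millimolar. Our serum-starved cells get 24 hours of it, so we should expect substantial injury or death at the top, and we can't assume the bottom is inert. Fewer working cells will generally release less IL-6 and IL-8, giving us a convincing dose response even if enoxaparin does nothing. Milder stress could raise IL-8 at intermediate doses. Spinning removes the debris, and normalizing to trypsin alone corrects none of this.

We also replace up to half our medium, diluting nutrients, calcium and buffer while adding a concentrated polyanion. Therapeutic plasma levels are roughly 5–10 μg/mL, so even our lowest dose is at least 500 times higher. At these concentrations, enoxaparin could also interfere with detecting IL-8, which binds heparin.

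So we should switch to preservative-free syringes or powder and run roughly 1–1,000 μg/mL, keeping the medium fraction constant. We include enoxaparin without trypsin, measure viability and cell number at 24 hours, and spike cytokine standards into drug-containing medium to check recovery. If we must use the multidose vial, every dose needs a matched benzyl alcohol and dilution control, with and without trypsin, and we discard toxic doses.

As written, we will probably see cytokines fall at higher doses, but we couldn't credit enoxaparin. We can call it suppression when trypsin-induced release falls against matched vehicle, with healthy cells and normal ELISA recovery.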